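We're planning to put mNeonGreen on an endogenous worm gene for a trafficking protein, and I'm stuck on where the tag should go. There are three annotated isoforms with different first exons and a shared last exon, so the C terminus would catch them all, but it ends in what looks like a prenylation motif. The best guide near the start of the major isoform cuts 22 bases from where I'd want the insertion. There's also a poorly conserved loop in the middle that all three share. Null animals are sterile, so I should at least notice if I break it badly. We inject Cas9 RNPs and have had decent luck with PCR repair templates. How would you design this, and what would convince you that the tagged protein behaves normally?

I'd tag the shared loop, provided AlphaFold shows it exposed and away from binding surfaces. A C-terminal tag would block prenylation.

1. Insert mNeonGreen with flexible linkers of about nine residues each side, avoiding splice junctions.
2. Use 35-base homology arms, disrupt the guide site, and melt and cool the donor before injecting at about 25 ng/µl.
3. Make the major isoform's N-terminal fusion in parallel, as your fallback. A 22-base gap is workable if you silently recode it and start the homology beyond it.

Sequence and outcross two independent lines. I'd be convinced by normal broods at 20 and 25°C, fertility over a null, full-length protein on a western, normal cargo trafficking, and matching membrane localization with both tags. Fertility alone is weak evidence for the N-terminal fusion, because untagged isoforms could compensate.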